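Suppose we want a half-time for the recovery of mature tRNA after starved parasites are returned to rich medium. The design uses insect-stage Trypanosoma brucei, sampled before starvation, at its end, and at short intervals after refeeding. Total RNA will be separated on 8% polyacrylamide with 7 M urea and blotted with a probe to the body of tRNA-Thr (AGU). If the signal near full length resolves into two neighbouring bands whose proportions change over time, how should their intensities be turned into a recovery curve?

In these starved cells and on this gel, tRNA-Thr that has lost its 3′ CCA tail runs above the intact molecule, although it is three nucleotides shorter. The upper band disappears rapidly on refeeding.

Let U and L be the background-corrected upper and lower signals. A body probe detects both forms, so the trimmed fraction is either U/(U + L) or L/(U + L). Length order would select the second expression. Since the two add up to one, that choice would turn recovery into apparent tail loss.

If the slowing comes from tail loss itself, which is the likeliest explanation, the very change being measured upsets the length rule. Timing cannot supply the identities, since a precursor or charged form could also vary with feeding. Bulk sequencing counts ends without linking them to a band. The first thing to try is therefore a test that moves a band according to its end.

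1. Deacylate fed and starved RNA with mild alkali. An extra band that persists is not charged tRNA.
2. Run each sample with and without adapter ligation, using a splint that requires complete CCA, and probe the body. The band that shifts is the intact one.
3. If the shift is unclear, check ligation efficiency and sequence the excised bands.
4. Exclude precursors with leader and trailer probes.
5. For every time point, calculate f = trimmed/(trimmed + intact) from deacylated, unligated RNA, omitting tRNA halves.

Now let f0 be the value at the end of starvation and fb the fed baseline. The share of recovery still to come is (f − fb)/(f0 − fb), and the half-time is the time at which this falls to 0.5.

Provided the lower band is the one that ligates, build the curve with f = U/(U + L).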